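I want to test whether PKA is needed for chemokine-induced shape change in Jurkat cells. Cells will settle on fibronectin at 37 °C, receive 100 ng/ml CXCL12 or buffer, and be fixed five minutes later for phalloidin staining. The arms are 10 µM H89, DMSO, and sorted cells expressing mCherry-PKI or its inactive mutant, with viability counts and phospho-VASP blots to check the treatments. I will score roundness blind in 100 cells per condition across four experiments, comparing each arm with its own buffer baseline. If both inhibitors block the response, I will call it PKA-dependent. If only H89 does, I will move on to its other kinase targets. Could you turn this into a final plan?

Your two inhibitors can fall short in different ways. H89 competes with abundant cellular ATP, yet at 10 µM it can also inhibit kinases such as ROCK that directly control shape. PKI is much more selective, but it binds catalytic subunits one for one, so weakly expressing cells could retain active PKA. That would make an H89-only result look off-target when it was not. Sorting makes this less likely, and your phospho-VASP blots should expose a substantial shortfall, although they cannot exclude a small local pool of activity.

Chemokine supply is unlikely to be a problem, since 100 ng/ml is roughly 12 nM and should drive a strong response without appreciable depletion. Much earlier fixation could catch actin polymerization before the outline changes, while much later fixation would mix in adaptation. Five minutes sits sensibly between them.

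An inhibitor could also deform resting cells enough to leave little room for a response, but each arm's buffer baseline will show that. The inactive mutant accounts for expression and sorting stress, and viability counts address rounding from toxicity. I see no need for another arm.

Run the experiment as designed. Settle the H89, DMSO, PKI and mutant cells on fibronectin at 37 °C, add CXCL12 or buffer, fix at five minutes and stain, with viability counts and blots alongside. Score 100 cells per condition blind, then compare the change from baseline for H89 against DMSO and for PKI against its mutant, using the four experiments as your replicates. If both inhibitors block, call the response PKA-dependent. If only H89 blocks and PKI has suppressed phospho-VASP at least as well, move on to other targets, starting with ROCK. If PKI has not demonstrably suppressed it, the PKA question remains open.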